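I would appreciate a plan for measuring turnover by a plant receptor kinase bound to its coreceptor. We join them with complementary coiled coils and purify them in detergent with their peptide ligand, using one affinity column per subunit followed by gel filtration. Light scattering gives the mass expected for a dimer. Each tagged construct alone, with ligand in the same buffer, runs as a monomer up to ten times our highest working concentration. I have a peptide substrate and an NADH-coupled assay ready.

You can use ordinary steady-state kinetics. A doubly purified complex becomes hard to interpret when one subunit also forms a stable homodimer, as EGF-bound EGFR does in EGFR/HER2 preparations. Your constructs each remain monomeric with ligand well above the working concentration, so there is no competing homodimer, and the dimer peak can be assigned to the pair.

1. Pool the center of the peak and measure its concentration. Use absorbance at 280 nm with the summed extinction coefficients of the components, including tags, and blank against the same detergent buffer.

2. Set up the coupled assay at a fixed temperature with saturating ligand and sufficient magnesium. Record a blank without enzyme. Also record one without substrate peptide, which reveals ATP use from hydrolysis and autophosphorylation.

3. Confirm that doubling the complex doubles the rate and that adding more coupling enzymes leaves it unchanged. If autophosphorylation causes a lag, preincubate the complex with ATP.

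4. At saturating ATP, measure initial slopes at about eight peptide concentrations, ideally from one fifth of Km to at least five times Km. Use the linear region, before about a tenth of the substrate is consumed.

5. Subtract background and convert the slopes at 340 nm to rates, dividing by the path length and NADH's extinction coefficient of 6,220 per molar per centimeter. Each NADH consumed corresponds to one ADP formed.

6. Fit v = Vmax × [S]/(Km + [S]) and calculate kcat = Vmax/[complex]. Repeat with independent preparations to estimate the uncertainty.

Report the result as turnover per heterodimer, giving the substrate, temperature and buffer. State that the complex was tethered and in detergent, since its rate in a plant membrane may differ.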